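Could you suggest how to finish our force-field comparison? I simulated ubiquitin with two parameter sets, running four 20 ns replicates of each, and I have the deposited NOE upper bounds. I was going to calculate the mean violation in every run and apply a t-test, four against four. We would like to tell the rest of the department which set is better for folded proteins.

Pool each set's runs first, because NOEs are ensemble averages and separate scoring inflates violations. For every restraint, calculate R = [mean(r^−p)]^(−1/p) over all frames, trying p = 3 and 6. Average max(0, R − bound) over all restraints.

Next, inspect the worst violations. A cluster on one residue may be a misassignment, so apply any justified correction to both sets and report both versions.

Department-wide advice needs dozens of proteins, since ubiquitin replicates miss variation between proteins. Add hydrogen bonds and J-couplings to expose trade-offs, and fit mixed-effects models with force field fixed and protein random.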